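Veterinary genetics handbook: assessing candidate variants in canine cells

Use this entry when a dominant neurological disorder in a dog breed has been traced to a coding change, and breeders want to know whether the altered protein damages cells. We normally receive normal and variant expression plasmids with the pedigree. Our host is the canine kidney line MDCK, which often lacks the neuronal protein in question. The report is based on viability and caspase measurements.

Most people would first compare the two plasmids at equal expression. However, MDCK may express a paralog with the same function. Adding normal protein can then be toxic too, making a harmful variant look unremarkable.

1. Measure paralogs that share the protein's role or bind it. Only appreciably expressed ones warrant knockdown.
2. Give control or paralog siRNA, designed against the dog transcript, 24 hours before plasmid, so depletion starts first. Choose a dose that keeps vector cells healthy.
3. Transfect vector, normal and variant into both backgrounds. These six conditions reveal whose toxicity depends on the paralog.
4. Take both readouts and blot parallel wells, since poor depletion or unequal expression would mislead.
5. Divide by vector given the same siRNA, to allow for knockdown's own effects. Test the construct-by-siRNA interaction across independent runs.
6. Look for toxicity persisting only with the variant, which supports a toxic gain of function. If both stay toxic, recheck depletion and titrate expression.
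7. Verify with a second siRNA and cells from affected dogs, because this approach rests on limited human-cell evidence.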